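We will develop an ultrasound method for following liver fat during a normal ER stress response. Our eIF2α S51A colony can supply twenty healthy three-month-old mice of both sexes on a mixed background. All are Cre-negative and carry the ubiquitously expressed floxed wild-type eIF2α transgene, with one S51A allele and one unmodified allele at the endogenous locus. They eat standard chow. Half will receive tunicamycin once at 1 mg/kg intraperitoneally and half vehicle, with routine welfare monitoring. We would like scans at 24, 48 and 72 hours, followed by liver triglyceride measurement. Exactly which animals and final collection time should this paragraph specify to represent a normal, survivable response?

The colony name deserves a moment, because animals unable to phosphorylate eIF2α in the liver handle ER stress abnormally. That state requires two S51A alleles and removal of the rescuing transgene, however. Your mice retain an unmodified endogenous allele and, without Cre, also keep expressing the wild-type transgene. They have two sources of phosphorylatable protein, so I expect the pathway to work.

Could the single mutant allele still distort liver fat? The metabolic concern with heterozygotes arises chiefly under a sustained load such as high-fat feeding. Yours are young, healthy and chow-fed, and the transgene further dilutes the mutant protein. Extra eIF2α is itself still subject to regulation by PERK. Neither feature justifies buying or breeding different animals for an imaging method.

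A single 1 mg/kg dose of tunicamycin is ordinarily sublethal over three days in mice with an intact response. You should expect temporary weight loss and a fatty liver, which your welfare monitoring covers. Sex and mixed background will add variation in severity, including kidney stress, but balanced allocation keeps sex from being confused with treatment. A spread of fat contents is also useful when comparing ultrasound with chemistry.

That leaves timing. Fat should accumulate by 24 hours, remain prominent around 48, and may be receding by 72. Collecting earlier might give a larger contrast, but would remove the late part of the course you want to follow. Partial recovery does not undermine the comparison, because the final scan and triglyceride assay describe the same liver at the same time.

Specify all twenty three-month-old, chow-fed, Cre-negative S51A heterozygotes carrying the floxed wild-type transgene, randomized within sex to tunicamycin at 1 mg/kg intraperitoneally or vehicle, ten per group. Scan at 24, 48 and 72 hours, and collect liver immediately after the 72-hour scan. I am confident this represents a normal, survivable response.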